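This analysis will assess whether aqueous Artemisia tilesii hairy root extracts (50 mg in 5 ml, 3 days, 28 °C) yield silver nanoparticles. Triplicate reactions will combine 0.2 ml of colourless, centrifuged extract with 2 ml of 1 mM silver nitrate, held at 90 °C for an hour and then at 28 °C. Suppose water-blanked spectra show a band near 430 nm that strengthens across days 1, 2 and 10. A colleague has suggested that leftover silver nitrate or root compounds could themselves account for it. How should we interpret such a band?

A band near 430 nm that strengthens over time will be read as evidence that the extract has produced silver nanoparticles. It lies where the surface plasmon resonance of small, roughly spherical silver particles is expected, and should be accompanied by a yellow to brown colour.

A water blank does not subtract the reagents' absorbance, so it is reasonable to ask whether they could supply the band, but neither is a plausible source. Silver nitrate solution is colourless. Its absorption lies in the ultraviolet, including a weak nitrate band near 300 nm, and is negligible at 430 nm at roughly 0.9 mM. The extract is also colourless, meaning that it absorbs little blue light, and it is diluted elevenfold in the reaction. Root phenolics absorb mainly below 400 nm. Heating or oxidation could brown them slightly, but at this dilution that would give a weak tail sloping down from the ultraviolet, rather than a distinct peak at 430 nm.

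The time course points the same way. Leftover starting materials would give a constant or declining signal, whereas continued reduction of silver ions to metallic particles gives a growing one.

We will therefore report the peak position and the mean absorbance and spread of the triplicates on days 1, 2 and 10, and conclude that silver nanoparticles formed and continued to accumulate over that period.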